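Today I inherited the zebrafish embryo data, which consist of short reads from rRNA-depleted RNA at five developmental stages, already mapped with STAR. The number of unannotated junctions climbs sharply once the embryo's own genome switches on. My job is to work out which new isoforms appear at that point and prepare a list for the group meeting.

New transcription also brings intronic and transposon RNA, and STAR can split unspliced reads between similar neighboring repeats, creating false introns. Demanding canonical motifs, longer overhangs or more replicates will not reliably exclude them. I will therefore put every sample through EASTR before assembly. It tests whether the sequences around the two splice sites match and have multiple genomic copies. After dropping the flagged alignments, I will report the fraction removed at each stage and recount distinct junctions. Only a rise that persists might be developmental splicing, and those isoforms will still need confirmation.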